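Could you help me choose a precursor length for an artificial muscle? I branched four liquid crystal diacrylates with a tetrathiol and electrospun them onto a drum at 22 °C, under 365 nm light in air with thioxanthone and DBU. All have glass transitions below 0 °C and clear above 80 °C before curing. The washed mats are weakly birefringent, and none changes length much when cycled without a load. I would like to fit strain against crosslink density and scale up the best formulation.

Fibers this soft keep only the alignment that survives until they gel. Your strains may therefore reflect slow curing as much as network design, and a fit could select the wrong precursor.

First, respin one formulation with the drum surface at about 50 °C, using an infrared lamp and keeping the chamber near 26 °C. Cooling to preserve order is the intuitive move, but warmth appears to accelerate crosslinking enough to outrun the added relaxation. Support for this is qualitative and limited to one chemistry, so make an unheated mat from the same solution. Wash both in dichloromethane and examine fiber shape by electron microscopy and alignment between crossed polarizers.

Next, remake all four under the better condition. Calculate theoretical crosslink density as (4 − 3R)/(2Mn + RM), where R is twice the molar ratio of tetrathiol to diacrylate, and Mn and M are the precursor and tetrathiol molar masses.

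Finally, repeat the load-free cycling and choose from those results. Expect an intermediate optimum, because sparse networks lose alignment and very dense ones barely move.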